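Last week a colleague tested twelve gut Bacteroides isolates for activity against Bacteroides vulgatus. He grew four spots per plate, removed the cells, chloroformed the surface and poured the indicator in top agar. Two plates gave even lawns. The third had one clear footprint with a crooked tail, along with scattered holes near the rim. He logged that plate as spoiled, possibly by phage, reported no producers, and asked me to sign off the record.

I would not sign yet, because the rejected plate may hold the producer he wants. Certain Bacteroides peptides diffuse badly and seem to linger on the surface until the top agar washes them along. A cleared footprint, a tail and outlying holes are just what that would leave. The explanation rests on few observations, and appearance alone proves neither a peptide nor phage.

The strain under the tail is the leading candidate, but the holes cannot be attributed by proximity. Above all, he should rerun all four isolates from that dish on individual plates, with control plates lacking any producer. He should circle each spot before removing it, avoid swirling, and pour replicates in different noted directions.

He should then search each whole lawn and record footprint clearing, tails and detached holes separately. A strain counts if it inhibits again on its own, even in a new pattern. Tails aligned with each pour favor displacement, whereas similar holes in the controls indicate an overlay fault. Until then, the record should say "unresolved," with no claim about potency based on the tail's length.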